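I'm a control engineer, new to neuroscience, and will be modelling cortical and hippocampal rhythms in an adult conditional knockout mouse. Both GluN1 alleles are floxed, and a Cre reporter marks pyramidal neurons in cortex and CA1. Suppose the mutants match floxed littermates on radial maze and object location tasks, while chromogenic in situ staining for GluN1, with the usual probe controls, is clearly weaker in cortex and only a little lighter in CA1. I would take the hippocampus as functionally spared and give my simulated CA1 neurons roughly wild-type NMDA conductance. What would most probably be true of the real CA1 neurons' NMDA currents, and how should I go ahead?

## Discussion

Your model needs NMDA current per pyramidal cell, and what you have is behaviour and stain darkness, so let me see how well each stands in for it. Normal maze and object location scores say the animal can solve those tasks. Some spatial learning survives without CA1 NMDA receptors, depending on task and training, so this gives only weak reassurance about conductance.

The stain looks more direct, and the probe controls make nonspecific binding unlikely. They don't establish that darkness is proportional to transcript, though. Chromogenic staining is enzymatically amplified and saturates, and CA1 packs strongly expressing cell bodies into a thin band. A large loss could leave that band only slightly lighter, with interneurons and unrecombined cells supplying signal, while the same loss looks obvious in more loosely packed cortex. Depending on where the probe binds, it might also detect a nonfunctional transcript.

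Now consider the genetics. The reporter says Cre has been active in CA1 pyramidal cells, both alleles are floxed, and GluN1 is required for functional NMDA receptors. A cell that loses both copies has no substitute subunit. Reporters can recombine more easily than the target gene, so some marked cells may escape, but widespread escape would be an extra assumption resting on that same stain. Leftover protein matters mainly soon after deletion, which is a smaller concern in an adult unless Cre came on recently.

So I think NMDA currents are most probably severely reduced or absent in marked CA1 neurons, although I'm less sure what fraction of cells is affected. I would set their NMDA conductance near zero, leave interneurons intact, and make the fraction of spared pyramidal cells an adjustable parameter. Before fixing it, ask a collaborator to patch marked CA1 cells at your study age and compare NMDA to AMPA current ratios with those of floxed littermates.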